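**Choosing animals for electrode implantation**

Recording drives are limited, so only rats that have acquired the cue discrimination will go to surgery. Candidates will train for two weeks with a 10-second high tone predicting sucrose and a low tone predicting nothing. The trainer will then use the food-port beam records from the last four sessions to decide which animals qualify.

1. Tabulate entries, percent time and latency by tone for each candidate. A cutoff on time alone discards rats that discriminate by arriving earlier or more often, and a cutoff on entries discards those that stay longer.
2. Work out all three cue differences twice, from odd and from even trials. Three measures offer more chances for a fluke, so look for repetition.
3. Inspect the other curves when one declines. In some rats, discrimination fades from one measure during training and continues in another.
4. If some rats repeatedly fail one measure and pass another, z-score entries, time and 10 minus latency within each animal. Add their average to the next cohort's plan, or each rat's first principal component if that separates the tones better. Keep the raw measures, because the best of them sometimes outperforms the component.
5. Do not describe rejected rats as learning-impaired, since that needs an independent test.
6. Shortlist rats that favor the sucrose tone on the same measure in both halves, and enter all three measures on their surgery sheets.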